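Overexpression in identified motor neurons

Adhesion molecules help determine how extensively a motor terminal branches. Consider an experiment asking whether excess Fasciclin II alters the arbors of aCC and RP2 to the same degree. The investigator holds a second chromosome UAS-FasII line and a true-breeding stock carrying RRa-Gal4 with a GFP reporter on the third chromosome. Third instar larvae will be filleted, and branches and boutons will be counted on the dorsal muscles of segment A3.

The dissected animals should be homozygous for the driver-reporter chromosome, D. At this stage, one copy reveals essentially only aCC (muscle 1), while two also reveal RP2 (muscles 2, 9 and 10). A simple outcross is therefore treated as an aCC experiment. To study both cells, construct UAS-FasII/UAS-FasII; D/D and mate it to D/D, keeping two copies in controls as well. The supporting evidence is qualitative and inconsistent across laboratories, so confirm labeling and overexpression in each neuron in a pilot stained for GFP, HRP and Fasciclin II.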